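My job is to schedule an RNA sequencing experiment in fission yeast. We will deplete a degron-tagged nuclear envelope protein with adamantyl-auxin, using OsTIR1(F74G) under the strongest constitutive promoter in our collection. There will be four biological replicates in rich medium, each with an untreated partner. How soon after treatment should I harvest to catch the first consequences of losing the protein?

Any timetable rests on a component being supplied at the highest available level, and useful output often crests below that. In Raman measurements, berberine clusters the silver particles that amplify its signal, yet a generous dose gives less signal than a modest one, possibly because the particles become stable again.

Receptor could be my overdosed ingredient, perhaps binding target and ubiquitin ligase separately when it ought to link them. If so, my treated samples would retain protein while my controls might already be short of it. Both errors would shrink the contrast, and I would miss responding genes however many replicates I ran.

In budding yeast, the very strong TDH3 promoter can cause both faults, whereas moderate ADH1 expression can clear over 95% of a fairly abundant target within an hour. For fission yeast this is only a suspicion. Before booking the sequencing, I will compare weak, moderate and strong promoters at 0, 15, 30, 60 and 120 minutes, alongside a tagged strain without receptor. I will keep the one that depletes furthest with acceptable untreated levels, and harvest at its earliest near-complete depletion.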